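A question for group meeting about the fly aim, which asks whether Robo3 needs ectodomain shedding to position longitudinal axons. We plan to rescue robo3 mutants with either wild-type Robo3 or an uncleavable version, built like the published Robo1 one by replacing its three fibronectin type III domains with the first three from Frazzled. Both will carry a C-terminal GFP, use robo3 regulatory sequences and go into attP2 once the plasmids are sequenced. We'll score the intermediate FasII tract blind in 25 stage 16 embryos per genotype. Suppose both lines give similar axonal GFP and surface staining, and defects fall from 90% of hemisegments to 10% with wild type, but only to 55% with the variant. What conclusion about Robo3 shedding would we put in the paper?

Let's first ask whether the difference is real. Wild type removes 80 percentage points of defects and the variant removes 35, so we retain a little under half the rescue. With blind scoring of 25 embryos each, chance is an unlikely explanation, even with the embryo as our unit. Too little receptor could leave axons medial and too much could push them too far laterally, but we have the same landing site, the same regulatory sequences and similar surface staining. The good wild-type rescue also clears the GFP tag.

Now we should consider how much protein we changed. A tiny alteration at a cleavage site might spare other functions but fail to stop the protease. A large replacement is more likely to remove the site, but also to disturb something else. Exchanging all three fibronectin domains puts us well toward that end. It could alter receptor geometry, clustering or partner binding, even with the Slit-binding immunoglobulin domain intact. Surface staining tells us that the receptor arrives, without showing that it signals normally.

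Does borrowing the Robo1 design protect us? It gives us a reason to try the swap, but it doesn't establish that Robo3 is shed or that this chimera resists shedding. We could get 55% defects if shedding were helpful and fully blocked, essential and partly blocked, or irrelevant in a receptor weakened by foreign domains. Even a blot showing lost cleavage would leave that last possibility open. The partial rescue therefore cannot establish a partial requirement for shedding.

We would write that replacing the Robo3 fibronectin domains with those of Frazzled impairs intermediate tract positioning despite similar axonal and surface expression, and that whether Robo3 requires shedding remains unresolved. We can be confident in that reading, with reduced shedding offered only as one possible explanation.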